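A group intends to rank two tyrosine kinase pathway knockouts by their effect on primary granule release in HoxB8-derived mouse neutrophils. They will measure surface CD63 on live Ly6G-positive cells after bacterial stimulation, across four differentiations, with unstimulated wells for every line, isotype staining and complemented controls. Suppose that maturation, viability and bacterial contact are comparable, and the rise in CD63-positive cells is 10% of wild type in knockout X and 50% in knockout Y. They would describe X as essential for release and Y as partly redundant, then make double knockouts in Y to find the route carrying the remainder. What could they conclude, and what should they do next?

Staining for CD63 reports granule membrane that has reached the cell surface and stayed there. What else could move that signal? Antibodies can bind Fc receptors or bacteria, but the isotype staining addresses that. Harvesting can activate neutrophils, which the unstimulated wells would reveal. The live gate removes damaged cells, but comparable viability argues against selective loss, and complementation ties the defects to the intended genes.

What do the bacteria do besides stimulate? They are also engulfed, and primary granules fuse with the phagosomes around them. Fusion with a sealed phagosome puts CD63 beyond the antibody's reach, whereas fusion with an open cup can spill contents outside before that membrane is carried inward. Tyrosine kinase pathways regulate engulfment and membrane retrieval, so equal contact does not ensure equal routing. A knockout could therefore change surface CD63 without a matching change in secretion.

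Could that matter with a gap as wide as 10% against 50%? The order may well survive, but the labels depend on the magnitudes, and these count cells crossing a gate. Half as many positive cells could mean that half as many respond, or that all retain somewhat less CD63 and many slip below the threshold. Y might release nearly normal amounts of cargo, or very little, and either would undermine a search for the route carrying the other half.

They can conclude that both genes contribute to bacterially induced surface CD63, with X having the larger effect. Calling X essential for release or Y partly redundant goes beyond that measurement.

Before making double knockouts, they should measure myeloperoxidase protein in supernatants and cell lysates from the existing lines under the same conditions, expressing release above baseline as a fraction of the total. If X is near baseline and Y retains substantial but reduced release, the double knockouts are justified as a search for a Y-independent route. If Y releases normally or barely at all, they should drop that search and revise the ranking according to the cargo results.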